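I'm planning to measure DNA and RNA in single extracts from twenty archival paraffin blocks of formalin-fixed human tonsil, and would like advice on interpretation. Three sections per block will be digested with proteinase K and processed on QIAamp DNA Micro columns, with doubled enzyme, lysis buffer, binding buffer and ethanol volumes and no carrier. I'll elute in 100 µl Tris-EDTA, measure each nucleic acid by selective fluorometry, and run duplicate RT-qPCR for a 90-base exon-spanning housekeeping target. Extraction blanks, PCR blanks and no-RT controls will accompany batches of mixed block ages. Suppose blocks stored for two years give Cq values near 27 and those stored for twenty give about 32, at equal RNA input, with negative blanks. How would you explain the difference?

Five cycles corresponds to roughly 32-fold less amplifiable target, assuming near-perfect PCR efficiency. Because you load equal RNA mass, the question is why the same amount of RNA supplies fewer usable templates. Fluorometry counts many fragments that are too short or chemically modified to be copied, whereas your assay needs an unbroken, reverse-transcribable stretch of at least 90 bases. RNA in paraffin continues to undergo hydrolysis and oxidation, on top of the damage from formalin.

One possible worry is that a DNA kit might lose or degrade the RNA. However, silica binds RNA as well as DNA in chaotropic salt and ethanol, your doubled volumes preserve the binding proportions, and proteinase K and the denaturing buffers suppress ribonucleases. Provided you add no RNase, RNA should co-purify. Recovery of the smallest fragments may be poor, but you normalise to recovered RNA, and omitting carrier keeps that measurement meaningful. The kit would have to cost old samples about thirty times more target per nanogram to explain the gap, which is implausible with mixed-age batches. Cq values of 27 from an exon-spanning assay, with clean no-RT controls, would themselves confirm RNA recovery.

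The other consideration is that older blocks may have been fixed differently. Prolonged or unbuffered fixation can cost several cycles, so check the records before assigning the entire gap to storage. That would change when the damage occurred, while leaving RNA damage as the explanation. A thirtyfold biological difference in a housekeeping transcript between sets of tonsils is much less likely.

I would explain the result as age-associated fragmentation and chemical modification, leaving the twenty-year blocks with roughly 3% as much amplifiable target per nanogram as the two-year blocks. It does not indicate lower original expression or thirtyfold less total RNA. If you want confirmation, the older extracts should show shorter fragment profiles and a smaller Cq gap with a 60-base amplicon.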